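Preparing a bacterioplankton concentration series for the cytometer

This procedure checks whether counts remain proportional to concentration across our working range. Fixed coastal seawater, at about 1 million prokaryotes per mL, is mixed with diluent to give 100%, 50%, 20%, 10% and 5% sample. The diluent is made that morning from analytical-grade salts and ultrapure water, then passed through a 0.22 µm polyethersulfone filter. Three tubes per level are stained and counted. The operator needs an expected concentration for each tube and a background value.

Use ordinary proportional dilution and a diluent blank for this series. Extra cells have to be allowed for when the diluent is filtered natural seawater, because roughly a tenth of coastal prokaryotes, especially the small kinds, can cross a 0.22 µm membrane. Our diluent is freshly made from salts and ultrapure water, so it has no marine community to contribute.

1. Match the diluent's salinity to the sample and prepare it in clean glassware. This keeps the salt conditions the same at every level.

2. Mix the sample well and dispense each level directly from it with calibrated pipettes. Preparing levels independently stops one pipetting error from spreading down the series.

3. Prepare three tubes of diluent alone. They measure the background from stain, salts and instrument noise.

4. Stain all tubes alike and acquire them with the same threshold, gate and flow rate. Changing these settings would change which events are counted.

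5. Run the blanks first, then work from the lowest concentration to the highest, rinsing between tubes. This order limits transfer from concentrated samples to dilute ones.

6. Convert events to concentrations using the volume analysed, and subtract the mean blank. Subtraction is appropriate because these events are background and do not belong to the sample's population.

7. Calculate each expected concentration as N × D, where N is the blank-corrected undiluted count and D is the sample fraction. For N of 1 million per mL, the diluted levels should hold 500,000, 200,000, 100,000 and 50,000 per mL. No further term is needed, since all the cells come from the sample.

8. Plot measured against expected concentration, looking for a slope near one and an intercept near zero. Flattening at the top suggests that cells are reaching the laser together, in which case you should calculate N from a lower level.

9. Record the range over which the response is linear, and dilute future samples into that range.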